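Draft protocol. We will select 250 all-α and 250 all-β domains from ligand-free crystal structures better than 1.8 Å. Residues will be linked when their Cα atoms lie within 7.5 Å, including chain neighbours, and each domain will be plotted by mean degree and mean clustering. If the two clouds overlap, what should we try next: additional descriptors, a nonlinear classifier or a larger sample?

Comments. All three options inherit one early decision, the distance at which a pair counts as connected. When such a boundary is wide enough to admit similar neighbourhoods from unlike objects, their summaries converge. The summaries then get blamed for a difference that was lost before they were calculated.

Expect this at 7.5 Å. Both folds probably form plenty of triangles there, while at shorter range helices close triangles that sheets mostly lack. It would be tempting to decide that the averages fail because they discard sequence separation, and to abandon two adequate measures.

The overlap comes mainly from the cutoff. The unchanged averages distinguish these classes near 5.5 Å, but by 5.0 Å clustering approaches zero and the separation collapses. Try the following first.

1. Rebuild the networks from 5.0 to 8.5 Å, using 0.1 Å steps between 5 and 6 Å and keeping chain neighbours.
2. Fit a logistic regression on the two averages at each cutoff, and select the cutoff using training domains only.
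3. Measure accuracy for each class on held-out families.
4. Report the width of the successful range, and attribute any overlap only to the cutoffs tested.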